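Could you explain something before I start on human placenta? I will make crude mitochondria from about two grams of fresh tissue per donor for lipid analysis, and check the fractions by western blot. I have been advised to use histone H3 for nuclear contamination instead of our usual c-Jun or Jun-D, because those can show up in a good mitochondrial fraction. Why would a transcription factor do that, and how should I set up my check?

In some cultured human cells, including HepG2, it happens because c-Jun and Jun-D really reside in mitochondria, where they bind mitochondrial DNA. They therefore come down with the organelles even when no histone H3 is detectable. A contamination marker has to be absent from the compartment you are collecting, and in those cells Jun is not. H3 works because it is plentiful in chromatin, while the mitochondrial genome is packaged without histones.

Whether placenta has such a Jun pool is unsettled, so assume neither that it does nor that Jun is a safe nuclear marker there. Avoiding the question costs you just an H3 antibody. Here is the plan.

1. Build the panel from H3 for nuclear carryover and VDAC1 for mitochondrial identity, with neither Jun protein included.

2. Save nuclear, cytosolic and mitochondrial fractions from every donor, and measure their protein concentrations.

3. Run matched amounts, no more than 21 µg per lane, on a 10% SDS-PAGE gel. Stop before the smallest proteins run off, and transfer to PVDF.

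4. Begin with the H3 antibody at 1:5,000 and the VDAC1 antibody at 1:1,000.

5. Confirm that the nuclear lane gives strong H3, which makes its absence elsewhere meaningful. A good mitochondrial lane shows VDAC1 without H3. That result speaks to chromatin carryover and does not cover soluble nuclear proteins.

6. Where the mitochondrial lane clearly contains H3, try respinning first, or homogenize the next piece more gently, and blot again.

Claiming that Jun resides in placental mitochondria would take an independent method, such as immunogold electron microscopy, but your lipid work needs no such claim. Send each VDAC1-positive, H3-negative mitochondrial fraction on for lipid extraction.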